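How much does a blank result rule out? I have been reading about phages, the viruses of bacteria, whose hosts are recognised by the clear spots they make in a bacterial lawn. A spot takes round after round of spread through agar. Some phages multiply in a strain without achieving that, and a real host goes unlisted.

Then I came to enzymes that activate amino acids. Their standard assay detects the reaction running in reverse, and a competent enzyme can register nothing, probably because it hardly goes backwards. Trapping the forward product can reveal it. In each case the test adds a condition that the activity itself needn't meet.

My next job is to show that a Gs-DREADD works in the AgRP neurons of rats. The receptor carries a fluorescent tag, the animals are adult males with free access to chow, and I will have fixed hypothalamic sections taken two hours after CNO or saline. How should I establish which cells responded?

Whatever I stain will stand in for signalling, so I should ask what else it requires. My habit would be c-fos, which needs transcription and translation after CREB is phosphorylated. Those are my equivalents of spreading through agar or running backwards, though only the logic carries over. If they don't follow, I will undercount responders and blame the construct.

In mouse AgRP neurons, Gs activation can raise phosphorylated CREB (pCREB) and sustain feeding for days with no detectable rise in c-fos, while Gq raises c-fos without detectably raising pCREB. The reason is unknown, and for rats I can only suspect the same. I'll pilot both stains, immunostain the tag, and add fasted animals as a likely positive control for pCREB. If pCREB separates CNO from saline, it becomes my primary endpoint and sets my group sizes, whatever c-fos does.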